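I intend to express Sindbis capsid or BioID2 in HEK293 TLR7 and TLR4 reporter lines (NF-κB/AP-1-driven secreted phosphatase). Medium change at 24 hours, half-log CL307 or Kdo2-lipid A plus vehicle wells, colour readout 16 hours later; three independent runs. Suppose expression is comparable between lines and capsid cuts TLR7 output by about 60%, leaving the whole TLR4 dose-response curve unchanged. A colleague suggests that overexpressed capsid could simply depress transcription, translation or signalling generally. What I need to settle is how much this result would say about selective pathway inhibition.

The obvious reading is that capsid selectively inhibits TLR7 signalling, since it removes about 60% of that response relative to BioID2 and spares TLR4.

General depression of the cell would undo this if it could lower one readout while leaving the other intact. However, both lines share the HEK293 background, NF-κB/AP-1 activation, and the need to transcribe, translate and secrete the same phosphatase over the same 16 hours. With comparable capsid expression, a general defect large enough to cost 60% should show in both. A saturated TLR4 response might hide a loss at the top doses, but the half-log series includes submaximal responses, and those are unchanged too.

The TLR4 curve therefore answers the colleague's objection. Reproduced over three runs, the result would be good evidence that capsid inhibits the TLR7 pathway selectively relative to TLR4 in these cells. It would not identify the target, but it would point to a step on which TLR7 depends more heavily, upstream of the shared reporter machinery. The selective reading holds.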